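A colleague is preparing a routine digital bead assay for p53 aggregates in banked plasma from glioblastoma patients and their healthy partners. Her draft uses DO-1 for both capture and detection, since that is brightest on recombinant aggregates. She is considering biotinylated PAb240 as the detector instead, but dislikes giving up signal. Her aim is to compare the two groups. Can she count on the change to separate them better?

Yes, for this group comparison she can. With DO-1 on both sides, control plasma can read almost as high as patient plasma, and brightness on recombinant material gives no warning of that. PAb240 binds an epitope exposed by unfolding. She should expect roughly a sixth of the patient signal, but much better separation from controls. An occasional control will still read high, so she cannot count on classifying every person correctly. She should keep DO-1 on the beads, switch to biotinylated PAb240, and judge the assay by the gap between the plasma groups.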